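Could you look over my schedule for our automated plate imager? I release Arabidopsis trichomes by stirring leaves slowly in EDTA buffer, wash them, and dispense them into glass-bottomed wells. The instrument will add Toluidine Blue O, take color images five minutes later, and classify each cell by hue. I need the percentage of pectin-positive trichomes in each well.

Move the imaging step to at least an hour after dye addition, and keep the plate dark meanwhile. Five minutes suits bead-vortexed trichomes, but your software would call most stirred ones negative despite their pectin. Their less damaged walls probably admit dye slowly. On a pilot plate, image at 5, 30, 60 and 120 minutes, then give every well the same delay, chosen where the positive percentage has leveled off in all samples. Do not let an early pale image count as evidence of missing pectin.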